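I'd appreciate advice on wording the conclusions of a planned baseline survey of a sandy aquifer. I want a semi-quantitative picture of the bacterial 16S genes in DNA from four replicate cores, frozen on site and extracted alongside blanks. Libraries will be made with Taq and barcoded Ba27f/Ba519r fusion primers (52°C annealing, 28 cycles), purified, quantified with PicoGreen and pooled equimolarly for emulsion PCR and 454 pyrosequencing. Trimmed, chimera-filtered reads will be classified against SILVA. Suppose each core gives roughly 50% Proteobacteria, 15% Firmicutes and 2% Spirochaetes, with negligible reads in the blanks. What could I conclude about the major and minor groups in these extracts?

Read shares stand in for starting gene shares only if different templates are recovered comparably. Primer mismatches, GC content and amplicon length differ between taxa, and the resulting biases would recur in every core, so neither agreement between cores nor clean blanks would expose them.

The question is their likely size. Erasing the gap between Proteobacteria and Firmicutes requires about a 3.3-fold relative bias, and erasing that between Firmicutes and Spirochaetes requires 7.5-fold. Individual lineages can suffer that much, but these primers are broad, annealing at 52°C tolerates many mismatches, the amplicons are similar in length, and each phylum usually pools several lineages. Distortion of up to roughly twofold is more plausible. That would leave Spirochaetes at around 1–4% and preserve the overall picture. Differences in lysis and gene copy number would matter for cell abundance, but the claim concerns genes already in the extracts.

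A semi-quantitative conclusion is therefore justified. Suitable wording would be: “Bacterial 16S rRNA genes in extracts from all four cores were dominated by Proteobacteria (about 50% of reads), with a substantial contribution from Firmicutes (about 15%) and a minor but consistently detected contribution from Spirochaetes (about 2%). These percentages approximate relative gene abundances and do not measure cell numbers.”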